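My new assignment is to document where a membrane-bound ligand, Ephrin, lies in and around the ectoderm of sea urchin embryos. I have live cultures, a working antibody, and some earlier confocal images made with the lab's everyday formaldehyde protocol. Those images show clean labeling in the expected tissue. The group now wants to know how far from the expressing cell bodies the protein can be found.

I cannot judge reach from those pictures. Everyday formaldehyde, like methanol, leaves persuasive ectodermal labeling while losing the basal cytonemes where most Ephrin signal resides. I could be short by 15 µm.

To keep them, I will remove the seawater and give fresh embryos 20 minutes in at least 20 volumes of cytoskeleton-stabilizing PEM (100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8) with 4% formaldehyde. Since those amounts are only customary, I want phalloidin to show long projections entering the blastocoel before I spend any antibody.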